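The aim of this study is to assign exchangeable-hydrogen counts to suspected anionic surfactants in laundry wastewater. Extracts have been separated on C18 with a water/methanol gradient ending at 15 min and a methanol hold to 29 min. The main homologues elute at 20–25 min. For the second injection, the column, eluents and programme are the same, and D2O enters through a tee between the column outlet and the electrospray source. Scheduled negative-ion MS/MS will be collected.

Retention windows would need extending earlier if the separation itself ran in D2O/MeOD, because long-tailed surfactants in the methanol hold can then advance by many minutes towards the gradient's end. Here the D2O joins after the column. The analytes are separated in ordinary solvents both times, so we will reuse the existing retention times.

1. We will centre acquisition and matching on each original peak, using our routine tolerance and covering its full width. A standard will reveal ordinary drift or any small offset from the tee.
2. For a neutral candidate with n hydrogens on O, N or S, we will target the normal negative ion plus (n−1) × 1.00628, isolating about 1 m/z.
3. Because ordinary solvent remains in the spray, exchange may be incomplete. We will inspect intermediate isotopologues and check the extent of labelling with a known compound.
4. We will distinguish one deuterium from carbon-13, which lies 0.0029 Da lower.
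5. Pairs will be accepted when retention, accurate mass and fragments agree. Missing peaks will prompt checks of dilution and ionisation.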